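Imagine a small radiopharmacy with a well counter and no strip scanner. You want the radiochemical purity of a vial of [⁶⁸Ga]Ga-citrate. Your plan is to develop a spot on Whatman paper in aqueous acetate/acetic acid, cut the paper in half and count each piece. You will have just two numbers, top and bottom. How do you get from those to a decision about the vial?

Give plain generator eluate a strip of its own, and treat it exactly as you treat a separate strip of product. Spot, develop, cut and count both. Then ask whether the eluate's top half reads above background.

Why bother? You would like to call everything in the top half citrate. But on this paper, in this buffer, free gallium can end up in two places, and one of them is up with the product. Your counter cannot tell them apart, so a bad vial can look good. Experience differs from one laboratory to the next, and your eluate strip tells you what happens in yours.

If its top half is at background, carry on with paper. If it carries activity, take iTLC-SG instead, and develop it in 100 mL water containing 1.36 g sodium acetate and 0.58 mL acetic acid. Free gallium now sits at about Rf 0.1 and citrate at about 0.9. Count both controls again, cutting at Rf 0.5. Once they fall on opposite pieces, judge your vial by 100 × top / (top + bottom), using background-subtracted counts.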